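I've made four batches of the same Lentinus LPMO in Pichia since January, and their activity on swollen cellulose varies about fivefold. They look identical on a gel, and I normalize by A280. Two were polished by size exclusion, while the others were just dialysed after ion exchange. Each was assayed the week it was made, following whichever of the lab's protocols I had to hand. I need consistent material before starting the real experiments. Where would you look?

I'd look at copper first, but the changing protocols mean you don't yet know that the batches differ. Assay all four together in triplicate with one buffer, one cellulose stock and fresh ascorbate. MOPS is a good choice near pH 7, since phosphate can shorten the life of some LPMOs when peroxide is added. If the batches agree, just standardize the assay. Otherwise, check these in order.

1. Free copper may be inflating some rates, especially in the dialysed batches, because it generates peroxide with ascorbate. Pass each through a 3 kDa filter and add the filtrate to your weakest batch. Stimulation points to carryover.
2. Copper loading may be incomplete, which neither a gel nor A280 reveals. Incubate an aliquot of each with a threefold molar excess of CuSO4 for 30 minutes at about pH 6, desalt thoroughly and reassay. This addresses both copper problems, so convergence gives you your fix.
3. A280 may overestimate the enzyme, since Pichia pigments can survive ion exchange and dialysis. Compare the spectra and cross-check with a Bradford assay.
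4. The N-terminal histidine may be misprocessed or oxidized. If a batch stays weak, check by peptide mass spectrometry. Misprocessing often improves with the native signal peptide.

For the real experiments, copper-load everything, finish with size exclusion, pool the batches that agree and freeze single-use aliquots at −80 °C. Include one as a reference in every assay, with a no-reductant control to catch background glucanase activity.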